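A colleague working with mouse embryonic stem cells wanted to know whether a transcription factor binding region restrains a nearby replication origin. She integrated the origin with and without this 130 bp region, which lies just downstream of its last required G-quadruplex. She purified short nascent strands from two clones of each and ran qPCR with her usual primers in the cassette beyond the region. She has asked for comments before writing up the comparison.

Measure both constructs at the same distance from the G-quadruplex, using a separate primer pair for the deletion. Her present amplicon sits 130 bp closer to the motif in the mutant. Nascent strand abundance can change about twofold over less than 200 bp despite the length of the strands, so geometry alone could mimic the loss of a repressor.

She should count from the motif's 3′ end, downstream along the G-rich strand, to the amplicon midpoint. If that distance is 340 bp in the intact construct, it is only 210 bp in the mutant. She then needs an insert-specific amplicon 130 bp further along, matched within about 20 bp.

Each pair should be calibrated on the corresponding line's genomic DNA and normalised to a strong endogenous origin, allowing for copy number, with background measured about 5 kb away.

The size of this effect is poorly established and may differ in mouse cells. Plotting every usable pair against distance in all four clones will reveal it. Repression becomes plausible if the mutant stays higher at several matched distances.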